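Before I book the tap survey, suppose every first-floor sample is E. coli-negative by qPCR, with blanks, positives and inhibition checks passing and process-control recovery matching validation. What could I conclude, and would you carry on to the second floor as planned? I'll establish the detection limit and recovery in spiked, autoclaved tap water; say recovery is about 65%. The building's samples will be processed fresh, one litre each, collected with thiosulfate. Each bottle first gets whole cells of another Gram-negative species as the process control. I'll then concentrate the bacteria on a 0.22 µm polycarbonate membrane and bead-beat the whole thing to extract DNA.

My detection limit will come from autoclaved water, while the negatives will come from fresh tap water, so I need to know whether the assay could behave worse in the latter. Fresh water carries residual disinfectant, which could go on damaging cells and DNA in the bottle, but thiosulfate quenches it at collection. It may also carry pipe metals, particles and native bacteria that hamper extraction or amplification. Those would show up in the inhibition checks or in the process control, which goes into each actual bottle before filtration. With recovery matching validation, I have direct evidence against a substantial matrix penalty.

The cells differ too. Laboratory spikes are healthy, whereas E. coli in plumbing may be starved, shrunken or injured. That would matter greatly for culture, but qPCR doesn't need them to grow. A 0.22 µm membrane should still retain them, and bead-beating the whole membrane removes any dependence on washing them off. The control is another species, but it enters as whole Gram-negative cells facing the same mechanical lysis, so it is a reasonable stand-in. Free DNA could pass through the filter, though that hardly matters for a survey of bacteria.

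Recovery of 65% means some target is lost, but a detection limit established through the whole procedure already includes that loss, and I shouldn't correct for it twice. The passing positives also rule out a failed reaction as the reason for the negatives.

I could therefore conclude that E. coli DNA was not detected in the material collected from one litre at each sampled tap, and that concentrations at or above the validated limit were unlikely in those samples. That leaves room for lower levels or intermittent contamination, and it says nothing about other organisms such as Legionella. Nor does it clear the second floor, which has its own pipe branches, fixtures and patterns of use.

Nothing here makes the negatives suspect or the remaining sampling redundant. I would book the survey and carry on to the second floor as planned.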